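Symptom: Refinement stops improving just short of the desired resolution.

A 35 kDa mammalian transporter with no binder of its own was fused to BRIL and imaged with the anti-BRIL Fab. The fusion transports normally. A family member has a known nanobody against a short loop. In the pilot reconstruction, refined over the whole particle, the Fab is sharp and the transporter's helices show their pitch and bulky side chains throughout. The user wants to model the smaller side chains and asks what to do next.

Diagnosis: With a BRIL fusion, first ask whether the junctions bend. When they do, particles align on the Fab, which becomes crisp while the membrane helices remain smeared tubes. That is the occasion to consider moving a relative's nanobody epitope, with the residues that support it, into the target and building up the bound nanobody with NabFab, an anti-nanobody Fab.

This reconstruction already shows side chains across the transporter under a whole-particle alignment. The target must therefore be holding a consistent position relative to the Fab. BRIL works for some proteins, and it is working for this one. A new chimera would cost time and risk activity without removing any demonstrated obstacle.

Remedy: Continue with the present sample. Collect more movies, remove poor particles by three-dimensional classification, and refine per-particle motion and contrast transfer parameters. Finish with local refinement around the transporter. Assess resolution within that region, build side chains wherever density supports them, and treat the fusion site as engineered when describing the structure.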